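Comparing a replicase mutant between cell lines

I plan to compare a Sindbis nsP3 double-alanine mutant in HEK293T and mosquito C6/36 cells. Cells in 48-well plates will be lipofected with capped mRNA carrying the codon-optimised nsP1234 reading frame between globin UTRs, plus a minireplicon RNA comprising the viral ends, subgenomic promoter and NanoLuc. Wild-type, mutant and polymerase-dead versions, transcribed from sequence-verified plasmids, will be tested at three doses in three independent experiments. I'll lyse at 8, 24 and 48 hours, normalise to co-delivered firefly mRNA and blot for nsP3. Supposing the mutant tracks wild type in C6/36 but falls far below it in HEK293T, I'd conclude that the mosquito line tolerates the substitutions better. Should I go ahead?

Several things differ between these cultures besides the host species, so I want to see which could selectively hurt the mutant. Delivery and translation will differ, especially with codon optimisation and globin UTRs, but comparing mutant with wild type inside each line largely cancels that. Firefly, the dose series and the nsP3 blot provide further checks, and the polymerase-dead control measures NanoLuc made without replication. Because the replicase is supplied separately from its template, the substitutions are also unlikely to act by disrupting a replication signal in the RNA.

C6/36 cells have defective antiviral RNA interference, which might help a weak replicase. That would limit a claim about mosquitoes generally, but your conclusion concerns this line, so I would not change the design for it.

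What remains is incubation temperature, which the plan does not specify. C6/36 cells are normally kept near 28°C and HEK293T at 37°C. Substitutions in Sindbis replicase proteins, including nsP3, can cause temperature sensitivity. A mutant that folds or assembles properly at 28°C but poorly at 37°C would produce exactly the predicted pattern without any difference in host tolerance. Wild-type normalisation would not remove this, because the temperature effect belongs to the mutant. Nor would a normal nsP3 band exclude it, since a protein can be abundant yet inactive.

I would go ahead with one addition: run HEK293T at 28°C from transfection onwards, alongside 37°C, with all three replicases. They should tolerate that for 48 hours, and the existing time course will help accommodate slower kinetics, whereas warming C6/36 to 37°C would cause substantial heat stress. If the mutant still falls well below wild type in cooled HEK293T, your cell-line interpretation is supported. If it recovers, temperature sensitivity is the likelier explanation. I cannot predict which will happen, but I am confident that the usual culture conditions risk confusing the two.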